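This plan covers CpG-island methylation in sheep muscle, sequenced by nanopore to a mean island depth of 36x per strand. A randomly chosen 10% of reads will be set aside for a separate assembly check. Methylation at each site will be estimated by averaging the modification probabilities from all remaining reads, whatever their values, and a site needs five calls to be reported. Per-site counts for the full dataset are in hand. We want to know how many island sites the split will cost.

The natural first approach is to treat the removal as random thinning of coverage, and that is correct here.

It would be misleading if calls were removed for low confidence. A caller can be unsure of the same site in almost every read, so confidence filtering can empty well-covered island sites while hardly changing the mean. In this study, reads are withheld by a random draw, and every remaining probability is used. A difficult site therefore has the same chance of keeping each call as an easy one, and the number it retains is binomial by design.

We will proceed as follows.

1. We will take the existing call count N at each island site, keeping strands separate as in the final report. Sites already below five will be listed as ordinary coverage gaps.
2. For every other site, we will model the retained count as binomial with N trials and retention probability 0.9. Its chance of dropping out is the sum of C(N, j) × 0.9^j × 0.1^(N − j) for j from 0 to 4.
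3. We will add these probabilities and divide by the total number of island sites to obtain the expected additional loss. Unless coverage is very uneven, this should be well under 1%, falling almost entirely on sites already close to the minimum.
4. We will use the thinned coverage distribution, whose mean is 32.4, for precision and power calculations.
5. We will draw the withheld reads with a recorded random seed, estimate methylation from the rest, and state the final number of reportable sites.

No extra island allowance is needed. Because the draw is independent of methylation state, it will slightly reduce precision without systematically shifting the estimate at a site. The split can go ahead as planned.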